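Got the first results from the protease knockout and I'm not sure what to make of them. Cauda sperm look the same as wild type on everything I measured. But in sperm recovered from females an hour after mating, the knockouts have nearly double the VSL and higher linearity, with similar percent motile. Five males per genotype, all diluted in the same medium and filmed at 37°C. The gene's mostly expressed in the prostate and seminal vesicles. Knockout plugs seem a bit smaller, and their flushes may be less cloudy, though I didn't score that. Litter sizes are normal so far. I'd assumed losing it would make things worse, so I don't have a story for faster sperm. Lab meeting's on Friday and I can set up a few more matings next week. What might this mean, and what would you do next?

The likeliest explanation is that knockout sperm stick to your slide less. Unlike cauda sperm, fresh ejaculated mouse sperm readily stick to glass by their heads even in BSA, probably because of accessory gland secretions. Tethered sperm still count as motile, so VSL could differ without percent motile changing. Normal cauda sperm, accessory gland expression and smaller plugs all fit altered seminal fluid, leaving less material to coat sperm or thicken the sample. Less likely, knockout sperm are less hyperactivated, which also gives straighter tracks. Normal litters are compatible with any of these.

Before Friday, review the videos blind for pivoting heads and debris, score the fraction attached, even intermittently, and plot VSL distributions per male. If wild types have an extra population near zero but their free swimmers match the knockouts, that points to sticking, though those swimmers may be unrepresentative. Uniform slowing suggests viscosity, while higher curvilinear velocity and wider head swings in wild types suggest hyperactivation.

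Next week, use wild-type females, weigh the plugs, and record sperm count and turbidity in fixed-volume flushes. Film each sample before and after a gentle wash, at fixed times because stickiness changes, in coated and uncoated chambers about 100 µm deep. Try a dried film of 0.5 to 1% agarose on both faces, checking that it cuts attachment of fresh wild-type uterine sperm to about 10% or less. If the VSL gap closes, it was adhesion. Then mix cauda sperm of each genotype with clarified flush fluid from each. If the effect follows the fluid, you have good evidence for a seminal cause.

At lab meeting, I'd present it as higher progression after recovery, possibly from less sticking to glass, with swimming inside the female still untested.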